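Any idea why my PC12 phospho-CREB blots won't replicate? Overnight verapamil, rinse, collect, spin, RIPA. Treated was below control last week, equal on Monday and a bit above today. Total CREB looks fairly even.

My best bet is that the harvest is swamping any drug effect. CREB phosphorylation changes within minutes, and rinsing removes the verapamil just before you stress the cells by collecting and spinning them. Excitable cells can also compensate for a long block and overshoot on release, so treated samples could land below or above control depending on the delay before lysis.

- Lyse directly in the dish. Aspirate, skip the rinse and add hot 1x SDS sample buffer, about 150 µl per well of a six-well plate, then boil and sonicate. If the cells attach poorly, grow them on collagen. If you keep RIPA, use it ice cold with fresh phosphatase inhibitors.
- There may be little to inhibit. Resting PC12 cells have little L-type channel activity, so scatter around control could be a true null. Try 50 mM KCl for five to ten minutes, keeping verapamil present.
- The baseline may be drifting. Match density, passage and time since feeding, because fresh serum activates CREB.

Next time, run vehicle and verapamil with and without KCl in triplicate, plus vehicle wells harvested the old way. If those differ from directly lysed controls or scatter more, handling is contributing. Include 10 µM forskolin for 15 minutes as a positive control, block in BSA and quantify the 43 kDa band, since many antibodies also detect phospho-ATF1 just below it.

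If it still wanders, try a 30-minute pretreatment to limit adaptation. Rebound is uncertain with verapamil in PC12. To check, lyse treated and vehicle wells 0, 5, 15 and 30 minutes after washout.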